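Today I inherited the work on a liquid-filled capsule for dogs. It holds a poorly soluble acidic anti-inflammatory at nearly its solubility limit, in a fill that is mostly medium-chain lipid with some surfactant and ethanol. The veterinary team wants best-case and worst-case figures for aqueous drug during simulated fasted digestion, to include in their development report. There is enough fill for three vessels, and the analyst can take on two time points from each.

With only two draws, I need to think about where the drug sits as the run proceeds. Before lipase arrives, it should be in tiny droplets that a benchtop spin leaves suspended. That gives my best case, so draw one comes immediately before enzyme addition.

The worst case matters more, and the customary 60-minute draw could flatter it. A fill this saturated can shed drug as heavy oil and solid within minutes of digestion starting, then take much of it back. Draw two goes at roughly 5 minutes, straight into lipase inhibitor.

Both get 15 minutes at 9,800 g and 37 °C. I must pipette well clear of the oily layer on the pellet. I also need uncentrifuged totals, so that I can divide each supernatant value by its total, allowing for added enzyme and titrant.

The evidence for this pattern is narrow and may not cover our compound or a canine medium. Unless draw one approaches the total and draw two falls far short, I will request a full time course before quoting either figure.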